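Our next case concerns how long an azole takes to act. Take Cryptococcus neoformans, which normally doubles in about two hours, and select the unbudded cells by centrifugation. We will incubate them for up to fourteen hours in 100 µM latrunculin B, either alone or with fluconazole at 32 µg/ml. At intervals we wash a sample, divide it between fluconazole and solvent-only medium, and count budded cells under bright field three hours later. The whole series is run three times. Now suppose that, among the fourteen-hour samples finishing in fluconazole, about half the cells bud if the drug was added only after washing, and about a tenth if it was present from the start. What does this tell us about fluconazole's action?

We learn that fluconazole inhibits budding with a delay, and that its effect can build up while cells are not budding. Three hours of exposure still lets half the cells bud, whereas fourteen hours of prior exposure cuts that about fivefold. We might wonder whether so long without normal actin has simply damaged the cells. However, both groups spent the same fourteen hours in latrunculin B and finished in the same medium, so that damage alone cannot explain the fall from a half to a tenth. The delay fits gradual depletion of ergosterol or accumulation of abnormal sterols, and our earlier samples will show how quickly the inhibition develops.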